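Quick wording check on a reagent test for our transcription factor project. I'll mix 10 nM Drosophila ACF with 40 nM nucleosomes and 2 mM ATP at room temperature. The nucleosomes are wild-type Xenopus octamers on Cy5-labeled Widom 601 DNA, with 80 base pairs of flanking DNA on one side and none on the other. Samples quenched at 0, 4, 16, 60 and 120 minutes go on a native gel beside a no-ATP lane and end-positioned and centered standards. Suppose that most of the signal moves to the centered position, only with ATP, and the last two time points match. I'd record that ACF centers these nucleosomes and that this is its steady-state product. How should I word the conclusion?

The reaction and the no-ATP lane contain the same octamers, DNA, dye and enzyme, so a shift confined to one is hard to blame on thermal sliding. Sequence preference is an unlikely explanation too, because the octamer starts on the strong 601 sequence and has to move about 40 base pairs away from that preferred position to reach the middle. Sequence could influence exactly where it settles, but I'm only making a claim about this substrate.

Could something else run with the centered standard? A nucleosome still bound to ACF would migrate far more slowly, and free DNA would form its own band. Histone loss can alter mobility, but ACF is a sliding enzyme, and wholesale conversion into a damaged particle that happens to match the standard is far-fetched. The gel won't distinguish positions a few base pairs apart, though nobody reads a native gel assignment that precisely.

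The matching late samples might instead mean that the reaction ran out of fuel. Even at a hundred ATP per enzyme per minute, however, 10 nM ACF would use only 120 µM in two hours, or six percent of the supply. The enzyme could lose some activity, but with four nucleosomes per complex and most of them moved, it would already have turned over. Decay would worry me if the signal stalled at intermediate positions. Here it accumulates where an enzyme that senses flanking DNA length should leave it, with similar lengths on either side. Individual nucleosomes can keep shuttling within that population, which is consistent with calling it a steady state.

Given that result, I'd confidently keep the conclusion and write: "ACF centers these end-positioned 0/80 Widom 601 nucleosomes in an ATP-dependent manner, as judged by native gel mobility. The centered species is the predominant steady-state product under these conditions, with no further change between 60 and 120 minutes."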